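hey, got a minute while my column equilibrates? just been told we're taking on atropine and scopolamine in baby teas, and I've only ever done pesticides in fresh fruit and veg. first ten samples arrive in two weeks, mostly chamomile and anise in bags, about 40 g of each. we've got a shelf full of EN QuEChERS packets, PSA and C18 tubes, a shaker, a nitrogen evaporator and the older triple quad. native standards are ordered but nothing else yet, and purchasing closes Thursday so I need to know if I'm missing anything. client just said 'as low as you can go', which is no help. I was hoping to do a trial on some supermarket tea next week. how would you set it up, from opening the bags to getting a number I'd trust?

I'd use acidified methanol and cation exchange cleanup, since EN QuEChERS with the usual added water can leave these protonated bases in the aqueous layer. By Thursday, order atropine-d3, scopolamine-d3, mixed-mode strong cation exchange cartridges (150 mg) and a contaminated tea reference material. Check you have ammonia, formic acid, a manifold and a mill.

Aim for an LOQ of 0.5 to 1 µg/kg each in dry tea. Ask whether the client wants dry or brewed results, and which legal limit applies.

- Empty all the bags, then finely mill and mix each whole sample, because one Datura fragment can dominate. Clean the mill between samples.
- Add labeled standards to 2 g, shake for 30 minutes with 20 mL methanol/water/formic acid (60:40:0.4), and centrifuge.
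- Load 5 mL onto a conditioned cartridge, wash with 1% formic acid then methanol, and elute with 5 mL of 5% ammonia solution in methanol.
- Evaporate promptly at 40 °C and redissolve in 0.5 mL of 10% methanol.
- Run an acidic C18 gradient in positive mode, monitoring 290 to 124 and 93 for atropine, and 304 to 138 and 156 for scopolamine.

Next week, run both teas unspiked and at 0.5, 1 and 5 µg/kg, five replicates each. Your LOQ is the lowest level giving 70 to 120% recovery, RSD within 20% and passing ion ratios. If sensitivity falls short, inject more or load more extract.

If the cartridges are late, try your EN packets without adding water. Shake 2.5 g plus labeled standards with 20 mL acetonitrile for 30 minutes, mix in 1.6 g of the salts, centrifuge, clean with PSA and concentrate. The LOQ may be higher, and native alkaloids may extract less readily than spikes, so check it on the reference material.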